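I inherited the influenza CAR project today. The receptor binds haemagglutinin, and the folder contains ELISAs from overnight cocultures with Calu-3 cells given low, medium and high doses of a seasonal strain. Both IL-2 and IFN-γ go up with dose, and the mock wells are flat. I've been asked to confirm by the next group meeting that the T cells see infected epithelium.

Where else is haemagglutinin in those wells? It covers budded virions, and heavier infection should release more. They could be firing the CAR themselves, which flat mock wells cannot exclude.

I don't know whether this receptor does that, so I'll incubate T cells with several amounts of purified virus and no epithelium, alongside irrelevant CAR and untransduced cells. If ours alone secretes cytokines, the old ELISAs cannot tell me which source mattered. Whatever happens, I'll hold off on "sees infected epithelium" until I have surface haemagglutinin staining and CAR-specific lysis of infected Calu-3 cells.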